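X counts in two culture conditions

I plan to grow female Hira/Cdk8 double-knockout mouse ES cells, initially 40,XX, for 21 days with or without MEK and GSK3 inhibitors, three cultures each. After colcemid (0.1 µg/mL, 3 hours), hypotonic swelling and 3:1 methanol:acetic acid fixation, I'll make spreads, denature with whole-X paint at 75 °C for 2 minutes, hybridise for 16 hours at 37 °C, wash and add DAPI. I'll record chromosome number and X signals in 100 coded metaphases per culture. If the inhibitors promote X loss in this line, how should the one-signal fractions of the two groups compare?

The inhibitor-treated cultures should have the higher fraction of one-signal metaphases, with a matching fall in two-signal cells. The untreated fraction need not be zero, because XX mouse ES cells tend to lose an X during ordinary culture. Three weeks allows roughly 30–40 divisions for XO cells to arise and accumulate, although the size of the difference cannot be predicted.

Could the paint miss an X that is present? Whole-chromosome paint gives a large signal on a metaphase spread, and the labelled X shows that hybridisation worked in that very cell. Occasional overlaps or weak signals should affect both identically processed, coded groups about equally, adding a little background without creating a difference. Your chromosome counts also separate the cases: simple X loss gives 39 chromosomes with one signal, whereas an unlabelled X leaves 40.

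Compare the fractions using the three cultures per condition as replicates. If the inhibitors promote X loss, the excess one-signal cells in the treated cultures should be mostly 39,X.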